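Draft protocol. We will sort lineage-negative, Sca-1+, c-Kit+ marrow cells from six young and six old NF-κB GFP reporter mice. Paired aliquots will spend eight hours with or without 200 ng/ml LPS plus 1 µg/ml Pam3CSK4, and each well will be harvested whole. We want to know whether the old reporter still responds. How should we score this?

Comments. Counting positive cells would mean judging events by who is present afterward. That fails when participants leave or go unseen, as when counts of ticks attached to a mouse hide completed blood meals. Basal GFP in old stem cells can mislead too, possibly because weak activity is missed and activated cells differentiate out of the gate. Here, however, the stimulus is strong and brief, and responders stay in the harvested well whatever markers they acquire. The ordinary percentage will serve.

1. Gate on live single cells.
2. Set the GFP threshold with reporter-negative cells.
3. Record stimulated and unstimulated GFP+ percentages for each mouse.
4. Compare the paired increases between ages.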